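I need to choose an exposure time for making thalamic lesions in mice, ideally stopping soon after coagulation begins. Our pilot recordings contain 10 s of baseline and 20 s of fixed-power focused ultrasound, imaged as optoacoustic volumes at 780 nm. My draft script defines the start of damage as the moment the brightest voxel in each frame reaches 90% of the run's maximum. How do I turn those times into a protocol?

Re-estimate the times first, because that rule could make your exposures too long. Coagulating brain can lose signal while still heating, probably because increased scattering keeps light out. The brightest voxel then shifts to surrounding tissue, and your script may trigger well after damage began.

Express each voxel as a fractional change from its baseline median, excluding those that decline immediately. Average in ellipsoidal shells centered on the focus, matching its proportions and starting 0.25–0.5 mm thick. The moment the innermost trace turns downward with the ultrasound still on is the probable onset.

To see how far damage eventually spread, fit each shell with A(1 − exp(−t/τ)), leaving out cooling frames. Count it as lesioned if a clear rise is interrupted and R² falls below a provisional 0.95.

Try durations slightly beyond your typical onset at the same power. This timing marker lacks independent verification, and experience across labs is mixed. Before fixing the protocol, examine histology from exposures stopped just before and just after the turn.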